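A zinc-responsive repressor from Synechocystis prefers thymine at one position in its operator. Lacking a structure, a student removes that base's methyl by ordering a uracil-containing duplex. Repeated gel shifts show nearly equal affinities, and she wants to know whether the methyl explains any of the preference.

The measured penalty equals the methyl's contribution minus any energy regained by rearrangement. Zero can therefore conceal recognition, although evidence for such cancellation is slim.

Two unknowns demand further observations. To estimate the contribution again, measure C:G and 5-methyl-C:G at that position and judge RT ln[Kd(C)/Kd(5-methyl-C)] against replicate error. To detect rearrangement, compare DNase I patterns of thymine, uracil and methylcytosine duplexes before and after saturation with repressor. Differences appearing only afterward indicate a changed complex. Methylcytosine rescue with a normal pattern supports recognition despite the uracil result.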